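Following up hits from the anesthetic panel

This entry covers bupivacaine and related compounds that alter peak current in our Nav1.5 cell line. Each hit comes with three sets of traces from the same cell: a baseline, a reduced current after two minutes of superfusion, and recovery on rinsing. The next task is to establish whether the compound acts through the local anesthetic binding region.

Use F1760A as the first mutant for these hits.

1. Read the exposure time on the traces, because it determines the residue to test. Y1767A takes priority for current gained after day-long incubation, since mexiletine can produce that gain even in F1760A. A reversible reduction within two minutes is ordinary acute block, for which F1760 is the principal contact.
2. Record mutant and wild type in the same sessions, so that solutions and temperature match.
3. Obtain an inactivation curve for each, and choose conditioning voltages that give comparable inactivation. These drugs favor inactivated channels, so unequal gating can resemble altered affinity.
4. Apply several concentrations, allowing each response to level off, and finish with a rinse. Recovery distinguishes inhibition from rundown.
5. Fit concentration-response curves and divide the mutant IC50 by the wild-type IC50. A value well above one supports action at the region, although current recordings do not measure binding directly. If there is little shift, test neighboring residues before proposing a separate site.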